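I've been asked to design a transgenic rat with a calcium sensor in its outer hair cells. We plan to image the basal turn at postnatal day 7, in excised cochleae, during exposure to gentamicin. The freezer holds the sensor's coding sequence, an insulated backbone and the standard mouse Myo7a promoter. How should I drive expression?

That promoter tempts me because MYO7A marks every hair cell, but I'd be trusting a tool on its gene's reputation. Tools often reach only part of a population, and whatever the rest do goes unrecorded. After a heart attack in mice, a reporter for fibroblast activation initially misses most cells containing the activation protein, probably because it lags behind.

Here the missed cells could be the very ones I need, leaving me a line with nothing to image.

In mice, this promoter follows only the canonical Myo7a isoform. It is strong in inner hair cells, weak in apical outer hair cells and essentially off in basal ones, whose MYO7A apparently comes from another start site. They don't catch up with age. For rats this is only a suspicion, but enough to make me choose something else. I'll try Pou4f3 regulatory elements. Before expanding a line, I'll score sensor-positive inner and outer hair cells separately in all three turns at day 7, with identical imaging settings, and require nearly complete basal coverage.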